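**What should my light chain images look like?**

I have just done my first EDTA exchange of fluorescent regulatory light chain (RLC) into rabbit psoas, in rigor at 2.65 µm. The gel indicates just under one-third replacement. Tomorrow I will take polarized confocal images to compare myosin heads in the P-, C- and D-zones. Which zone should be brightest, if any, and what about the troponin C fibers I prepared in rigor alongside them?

Plan for RLC to be brightest in the P-zone and troponin C in the I-band. Strained cross-bridges might seem likelier to swap RLC, but easier entry outside overlap appears to win. Half your exchange sarcomere length minus 1.1 µm of thin filament leaves roughly 0.2 µm exposed on either side of the M-line.

Experience varies between labs, so compare uniform and zone-specific density fits, both blurred by your measured point spread function. For head conformation, use orientation calculated from ratios of the four polarization intensities, because brightness mainly tracks uptake.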